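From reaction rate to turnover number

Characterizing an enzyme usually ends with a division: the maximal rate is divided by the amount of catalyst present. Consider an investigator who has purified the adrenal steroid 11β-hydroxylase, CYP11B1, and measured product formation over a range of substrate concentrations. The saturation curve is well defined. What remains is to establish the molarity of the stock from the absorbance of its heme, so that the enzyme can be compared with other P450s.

For most P450s, one reduces the heme with dithionite and measures the change caused by carbon monoxide. CYP11B1 is undercounted this way because its reduction remains partial even at substrate saturation, and its CO complex is unstable. Ferric molecules contribute equally to both scans and vanish on subtraction. The size of the deficit is not well established, but it passes directly into an overstated turnover number.

Two remedies are available. The first restores the chemistry by substituting the detergent Cymal-5, at 5 mM, for substrate. Reduce about 1 µM enzyme, record a spectrum, add CO and follow the 448 nm band to its maximum. Inspect the absolute spectrum before subtracting: a peak at 392 nm signals unreduced enzyme, and one at 420 nm suggests inactive protein. If both are absent, convert ΔA450 − ΔA490 using 91 mM⁻¹ cm⁻¹. Full conversion is established only for the wild type, and the detergent should be omitted from activity measurements.

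The second remedy dispenses with reduction and is preferred whenever conversion is doubtful. Add 400 µM 11-deoxycorticosterone, verify that further steroid causes no further shift, and convert A393 using 96 mM⁻¹ cm⁻¹. Because this generic coefficient does not distinguish active from inactive heme, it suits only pure, cleanly high-spin samples.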